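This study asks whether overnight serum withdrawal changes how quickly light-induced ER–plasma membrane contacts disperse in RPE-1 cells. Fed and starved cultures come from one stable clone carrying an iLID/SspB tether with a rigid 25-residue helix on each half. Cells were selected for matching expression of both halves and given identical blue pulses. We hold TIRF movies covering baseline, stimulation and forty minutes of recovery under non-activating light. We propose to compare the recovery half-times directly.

Tether geometry would confound this comparison if the groups differed in rigid spacer length, because longer spacers make contacts form faster, grow larger, dissolve more slowly and leave a higher residual. Here both groups come from one clone and carry the same spacers. Spacer length cannot explain a difference between them, so the direct comparison will proceed without a length series or correction.

We will segment the plasma membrane partner by top-hat filtering and Otsu thresholding, omitting pre-existing intracellular puncta. Each cell's contact area fraction during recovery will be fitted to A(t) = P + (A_peak − P)exp(−k_off·t), with the plateau P estimated freely and checked against the final frames.

The primary outcome will be the half-time, ln2/k_off. The secondary outcome will be the residual fraction, (P − A₀)/(A_peak − A₀), where A₀ is the prestimulus value. We will average cells within each independent culture and report the difference between conditions with a confidence interval. A reproducible difference will be read as an effect of serum withdrawal on the dispersal of these contacts.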